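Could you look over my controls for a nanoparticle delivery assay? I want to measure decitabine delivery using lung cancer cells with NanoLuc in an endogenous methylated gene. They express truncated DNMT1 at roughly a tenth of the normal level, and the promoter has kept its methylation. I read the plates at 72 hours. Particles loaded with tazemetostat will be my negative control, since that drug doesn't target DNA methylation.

Use empty particles as your negative control. With so little DNMT1, and that truncated, EZH2 inhibition alone may lift the signal around tenfold without demethylation, probably because the protein recruits histone repressors poorly. Class I HDAC inhibitors carry the same risk. A promoter can stay methylated while its silencing weakens.

Support for this comes from one allele in one background, so test your line. Titrate free tazemetostat around 1 µM for 72 hours in your cells and their parent, normalize each to its own vehicle, and bisulfite-sequence the promoter. Expect clear induction in yours, below decitabine's, with methylation unchanged.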